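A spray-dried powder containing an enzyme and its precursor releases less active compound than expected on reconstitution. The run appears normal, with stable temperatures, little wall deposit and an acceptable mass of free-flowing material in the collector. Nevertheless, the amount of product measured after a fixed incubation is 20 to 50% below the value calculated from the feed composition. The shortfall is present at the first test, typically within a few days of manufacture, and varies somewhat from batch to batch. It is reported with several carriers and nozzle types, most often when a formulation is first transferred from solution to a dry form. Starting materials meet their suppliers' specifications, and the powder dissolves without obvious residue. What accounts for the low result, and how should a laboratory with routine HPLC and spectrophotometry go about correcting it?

The likeliest cause is partial enzyme inactivation during atomisation and drying, which leaves conversion unfinished at your fixed time. Next is premature reaction in the feed, drying droplets or damp powder, with the product then evaporating or degrading. The target may also be too high if it assumes complete conversion or ignores powder moisture.

To separate these, incubate reconstituted powder alongside a fresh, undried mixture at matching dry solids and pH. Follow precursor and product by HPLC to about four times the usual incubation, adding fresh enzyme to a second portion of powder. Include samples quenched at time zero.

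If extra time or enzyme restores the yield, confirm activity loss spectrophotometrically. Try replacing a quarter to half of the carrier with trehalose, adding 0.02 to 0.05% polysorbate 20 to the feed, and holding the outlet near 60 °C, provided the powder still dries. Cover any remaining loss with extra enzyme.

If yield stays low and precursor is already depleted at time zero, suspect premature reaction, and check feed sampled at the start and end of a run. Chill separate feeds and combine them just before the nozzle. With a three-fluid nozzle, start with precursor in the inner channel and enzyme in the outer, since a small precursor probably diffuses into the core, where enzyme would stay wet and active longest. This may not hold for every pair, so test both arrangements. If the undried control is equally low, correct the incubation conditions, calibration or calculation instead.

The most dependable fallback is to dry enzyme and precursor separately, blend according to measured activity, and store with desiccant.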